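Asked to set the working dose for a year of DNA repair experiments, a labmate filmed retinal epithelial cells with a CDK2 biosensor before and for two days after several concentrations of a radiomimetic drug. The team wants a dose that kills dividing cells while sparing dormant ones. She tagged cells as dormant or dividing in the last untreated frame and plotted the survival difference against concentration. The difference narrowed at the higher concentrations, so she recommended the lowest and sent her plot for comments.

Hold off on choosing the dose until the lineages have been regrouped using their activity after drug addition. Higher concentrations may send more dividing cells into dormancy, where they survive better. The plotted difference could then shrink even while cells that continue dividing are killed more efficiently.

At each concentration, count three kinds of lineage: dormant from the outset, converted to dormancy, and persistently active. Conversion covers both CDK2-low daughters and a sustained loss of activity without mitosis, judged against untreated traces. A drop just before death does not qualify. Draw a survival curve for each kind.

Next, calculate the converted share, f, of initially dividing lineages. When converters do as well as dormant cells, her plot shows the dormant-versus-persistent difference multiplied by (1 − f), and f may change with dose.

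Choose a concentration that separates dormant from persistent lineages and leaves enough persistent ones to study. Confirm the separation by classifying survivors after most conversions and scoring only subsequent deaths. Then challenge p21 knockouts, which lack spontaneous dormancy, alongside wild type and vehicle controls. Greater drug sensitivity would support, without proving, that dormancy does the sparing.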